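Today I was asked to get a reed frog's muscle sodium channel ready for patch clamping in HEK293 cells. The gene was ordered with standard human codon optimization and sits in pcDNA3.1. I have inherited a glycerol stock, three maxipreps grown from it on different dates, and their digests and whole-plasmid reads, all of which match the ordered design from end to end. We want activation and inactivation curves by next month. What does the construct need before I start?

Long sodium channel genes can rearrange in E. coli, even after codon optimization. If independent clones kept coming back with deletions, I would have the gene resynthesized to differ as much as possible from the native DNA while encoding the same protein. But these three preparations were grown separately, and all are intact. This plasmid survives regrowth, so a redesign would only cost time and money. I will transfect the existing DNA, record alongside mock-transfected cells, and digest and sequence future preparations as usual.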